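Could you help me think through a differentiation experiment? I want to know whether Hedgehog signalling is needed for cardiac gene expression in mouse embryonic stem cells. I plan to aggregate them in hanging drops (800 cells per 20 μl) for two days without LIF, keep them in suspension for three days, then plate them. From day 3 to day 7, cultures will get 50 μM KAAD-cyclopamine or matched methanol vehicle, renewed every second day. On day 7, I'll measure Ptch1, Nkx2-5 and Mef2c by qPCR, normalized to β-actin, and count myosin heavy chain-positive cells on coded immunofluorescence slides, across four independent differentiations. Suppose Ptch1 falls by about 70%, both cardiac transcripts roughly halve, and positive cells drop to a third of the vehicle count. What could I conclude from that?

I start with what makes cyclopamine experiments interpretable. The approach grew out of work on embryonic tissue and Hedgehog-responsive cell lines, and it relies on a dose that blocks Smoothened while leaving cells otherwise healthy. Embryoid bodies have the target, but do they get such a dose here? KAAD-cyclopamine is roughly ten to twenty times more potent than the parent compound, inhibiting signalling at tens of nanomolar, and is usually used at around 1 μM or less. Your 50 μM is roughly a thousand times its half-maximal concentration.

Could aggregates need that much? Serum binding and limited penetration might justify a severalfold increase, but hardly this excess over four days. At tens of micromolar, these lipophilic alkaloids can slow proliferation and cause apoptosis independently of Smoothened. Your treatment spans the formation and expansion of cardiac progenitors, so modest losses compounded over several divisions could easily halve the transcripts and leave a third as many myosin-positive cells.

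I then ask whether the controls would reveal this. Methanol accounts only for the solvent. The Ptch1 fall supports pathway inhibition, but would occur whether or not the drug was also doing damage. Normalizing to β-actin corrects for RNA input and cannot distinguish failed specification from selective loss of progenitors.

I would conclude only that 50 μM KAAD-cyclopamine reduces cardiac differentiation and probably suppresses Hedgehog signalling. A requirement for Hedgehog is plausible, but this result would not establish it. I would titrate from about 10 nM to 3 μM, measuring Gli1, Ptch1, total cell number and apoptosis, and ask whether cardiac markers fall at the lowest dose that fully suppresses the pathway. I would then confirm with an unrelated inhibitor such as vismodegib, or with Smo-null cells. If cardiac loss appears only well above the dose that suppresses Gli1, it is probably off-target.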